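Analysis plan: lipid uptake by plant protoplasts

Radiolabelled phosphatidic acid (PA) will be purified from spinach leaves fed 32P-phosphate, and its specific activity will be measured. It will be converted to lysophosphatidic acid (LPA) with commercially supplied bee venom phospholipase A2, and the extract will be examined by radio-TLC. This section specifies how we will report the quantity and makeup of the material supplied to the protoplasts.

Customarily, disappearance of PA and a lone LPA spot are accepted as quantitative conversion to LPA and fatty acid. That criterion overlooks onward conversion to monoacylglycerol, which remains in the extract after its label has passed into the water. Such activity is attributed to a phosphatase contaminant, but only qualitative evidence exists, so we will assume no fixed loss.

Each enzyme lot will undergo a pilot time course with an enzyme-free control. We will count the input and both phases, separating aqueous phosphate from LPA by butanol re-extraction. Fractional dephosphorylation will be reported as digest phosphate counts minus control phosphate counts, all divided by input counts.

Neutral products will be resolved in hexane/diethyl ether/acetic acid (60:40:1), detected with primuline and identified against monoacylglycerol, diacylglycerol and fatty acid standards.

A batch will be described as LPA plus fatty acid only if phosphate release and monoacylglycerol are both negligible. Otherwise, we will shorten digestion, recover LPA by preparative TLC and repeat the stain. All doses will be calculated from recovered LPA counts divided by the precursor's decay-corrected specific activity.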